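Crystallisation is meant to deliver a compound unchanged for structure determination. Yet over weeks in ethanol and water, a normally stable trifluoromethyl group on an aromatic ring can occasionally become a carboxylic acid, by an unknown route. The crystal then holds a different substance.

Troponin exchange is meant to install unphosphorylated protein in permeabilised heart muscle. After a cold night with ATP, however, the muscle can carry more phosphorylated troponin than expected, probably because retained kinases modify the incoming protein.

In both, a slow preparative step gives an unwanted reaction time to replace the starting form.

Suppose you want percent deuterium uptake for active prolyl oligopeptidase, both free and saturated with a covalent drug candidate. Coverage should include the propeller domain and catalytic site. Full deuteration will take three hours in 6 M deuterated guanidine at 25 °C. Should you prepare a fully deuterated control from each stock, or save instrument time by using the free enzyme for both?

Match the parts:

| Case | Wait | False reassurance | Form lost |
|---|---|---|---|
| Crystal | Weeks | Stable group | Parent compound |
| Muscle | Overnight | Cold | Unphosphorylated troponin |
| Protease | Three hours | Denaturant | Intact chain |

The table suggests that a free-enzyme control could lack peptides needed for back-exchange correction. One difference affects the remedy: unwanted phosphate can be removed afterwards, but chain cleavage has to be prevented.

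Prepare both controls. Qualitative evidence shows that this protease, normally limited to short substrates, can cut itself even in 6 M guanidine, removing peptides that contain proline and alanine. Bind the inhibitor while the enzyme is folded, beginning with a 13-fold molar excess for 30 minutes, and verify inhibition. That control should preserve the vulnerable peptides. Because the attached drug can hide the catalytic peptide, take that value from the solvent-matched free enzyme, provided it survives there. Check that peptides shared by the two controls have matching centroid masses.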